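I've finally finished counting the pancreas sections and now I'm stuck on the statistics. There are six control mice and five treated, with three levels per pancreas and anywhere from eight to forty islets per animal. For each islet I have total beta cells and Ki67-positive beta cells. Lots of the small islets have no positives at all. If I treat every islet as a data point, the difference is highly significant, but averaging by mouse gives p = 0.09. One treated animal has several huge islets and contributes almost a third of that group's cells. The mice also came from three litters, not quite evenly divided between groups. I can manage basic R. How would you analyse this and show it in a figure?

Use the mouse as your replicate. Treating islets as independent exaggerates significance, so your result is probably inconclusive.

1. Sum positive and total beta cells per mouse, keeping the zero islets. This stops tiny islets distorting the average.
2. Fit `lm(qlogis(pos/total) ~ treatment + litter)`, which adjusts for litter and weights mice equally. Report the exponentiated treatment coefficient (an odds ratio) with its 95% confidence interval.
3. Refit without the large-islet mouse as a sensitivity check, but keep it in the main result.
4. Plot percentage Ki67-positive with one dot per mouse, shaped by litter, plus group means and confidence intervals.

If islet size matters biologically, use a beta-binomial model in glmmTMB with treatment, litter, log islet size and a random mouse intercept, although its p-values can be optimistic with eleven mice.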